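A normal-sized PCR band can persuade a fly geneticist that a transposon has left its gene unharmed. Yet such a line can lack detectable protein, possibly because of a tiny regulatory lesion some distance away. A screen that keeps only visible deletions throws this useful mutant out.

Biochemists risk a similar loss when they insist that two proteins must each pull the other out of an extract. True partners in a membrane complex often manage it in only one direction, perhaps because a tag is buried. In each case, a test modelled on the typical positive removes real ones before other evidence is heard.

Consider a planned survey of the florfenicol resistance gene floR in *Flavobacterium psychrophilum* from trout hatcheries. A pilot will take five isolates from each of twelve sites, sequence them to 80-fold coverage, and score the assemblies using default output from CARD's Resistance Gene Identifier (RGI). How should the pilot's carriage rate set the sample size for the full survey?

The rate depends on a pass mark applied before anyone inspects the candidates, and real cases that miss such a mark become negatives. RGI's bitscore cutoff corresponds to the band size or the reverse pull-down, and a slightly altered floR to the discarded mutant or partner. Carriage could read too low, even zero if that variant dominates. More isolates would not help, since the same sequence always earns the same score.

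A full-length, 99%-identical floR in this species can land in RGI's hidden Loose category, so secure the pilot's calls first. Run `rgi main` with `--include_loose`. As unvalidated starting limits, require 80% identity or more and 80–120% of reference length, with most of the reference aligned. Run ResFinder on every assembly, accept intact genes supported by both tools, and align disputed ones directly. Calculate the sample size from those calls, allowing for clustering by hatchery.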